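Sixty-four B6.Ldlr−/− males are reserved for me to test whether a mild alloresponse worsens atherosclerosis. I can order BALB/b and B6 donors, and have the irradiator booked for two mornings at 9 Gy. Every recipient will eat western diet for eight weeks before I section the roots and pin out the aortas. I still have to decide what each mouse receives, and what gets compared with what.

Too little plaque to measure would be the common fear, but that is a problem with chow, and these mice get western diet. I am more interested in the fact that choosing a donor makes two choices at once: how foreign the cells are, and what they are born inclined to do. If those push an outcome in opposite directions, the net result can hide the very effect being sought.

BALB/b marrow is mismatched, but it also stocks the artery with macrophages from a strain that resists atherosclerosis. That is probably why its recipients can finish with smaller plaques than B6-grafted mice, despite T cells that worsen their lesions. Splitting my animals simply by donor could make injury look like protection. Published results don't all agree, so I should find out whether it happens in our colony.

I will make four groups of sixteen, with eight from each on both mornings. Two get five million BALB/b marrow cells, and one of those also gets five million BALB/b splenic T cells. Their difference in mean plaque area is my main result. The other two get the corresponding B6 preparations, to check that any T-cell effect needs a mismatch. After confirming similar weight and survival, I will compare the marrow-only groups for a donor effect and test the donor-by-T-cell interaction, expecting a rise with BALB/b T cells and little change with B6.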